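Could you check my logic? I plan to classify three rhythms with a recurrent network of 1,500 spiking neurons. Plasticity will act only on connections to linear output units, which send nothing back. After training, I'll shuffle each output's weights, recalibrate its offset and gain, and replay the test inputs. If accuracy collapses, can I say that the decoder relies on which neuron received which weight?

Yes, although scrambling often disturbs more than its target, and the extra damage then inflates the target's importance. Shuffling learned recurrent inhibition, for example, probably destabilises firing, so a collapse there doesn't prove that learned connectivity was needed.

That requires the shuffled weights to influence the network's activity. Yours lie downstream with no feedback, so the recurrent neurons fire exactly as they would have anyway. Go ahead with several shuffles on the same held-out trials, and compare them with the intact decoder. A consistent collapse would show that it relies on the learned assignment of weights to neurons.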